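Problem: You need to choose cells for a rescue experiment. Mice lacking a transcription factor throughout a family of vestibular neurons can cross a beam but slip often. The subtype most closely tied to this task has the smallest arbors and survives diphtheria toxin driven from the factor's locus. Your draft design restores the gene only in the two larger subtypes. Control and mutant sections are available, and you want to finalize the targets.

Likely oversight: The excluded subtype may need the gene. Weak expression can leave a cell alive in a toxin cross while supplying enough factor to build its arbor. Omitting these cells could produce a failed rescue and send you searching in the wrong circuit.

Check: Retrogradely label them in controls and perform fluorescent in situ hybridization. Record mean intensity minus background per cell, using mutant sections to verify specificity. Rank all three subtypes by signal. If the small cells express the gene and arbor size follows that ranking, look for still smaller arbors in mutants. Match regions, confirm identity with markers, and count cells to exclude loss.

Remedy: If transcript is present, add a rescue arm for this subtype, aiming for its normal low level. Score slips per crossing, since successful crossing alone conceals partial impairment. Use projection-restricted deletion to test whether the deficit originates there, because this pattern has been established for very few cell types. If sensitive assays find no expression, keep your original targets.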